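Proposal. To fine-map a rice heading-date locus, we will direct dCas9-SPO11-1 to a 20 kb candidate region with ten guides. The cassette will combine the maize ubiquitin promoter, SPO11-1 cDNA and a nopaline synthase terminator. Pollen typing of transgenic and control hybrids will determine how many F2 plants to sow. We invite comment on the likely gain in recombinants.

Review. The gain rests on one mature transcript replacing an entire gene. That substitution can fail when function depends on splicing, whether for expression or for a variety of products.

Although neither explanation is proven here, this cDNA fusion can leave rice spo11-1 mutants sterile. I would forecast little or no gain. False pollen calls would meanwhile inflate the apparent recombination rate, leading you to sow too few plants.

Please specify genomic SPO11-1, introns intact. Given the inconsistent results among groups, make rescue of a homozygous null your first milestone, with dCas9-only controls and confirmation of intact protein in anthers. Even an active fusion may give no increase, so measure it with mixed parental pollen in parallel. Expect roughly one to four false recombinants per thousand, and subtract your measured value before sizing the F2.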